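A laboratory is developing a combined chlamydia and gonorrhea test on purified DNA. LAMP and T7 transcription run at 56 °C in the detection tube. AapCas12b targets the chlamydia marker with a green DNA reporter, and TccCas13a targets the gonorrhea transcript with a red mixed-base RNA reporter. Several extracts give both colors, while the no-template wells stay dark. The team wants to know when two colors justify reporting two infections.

Red light accumulates as RNA reporter is cut, and two enzymes here can cut it. TccCas13a is the intended one, but activated AapCas12b also attacks mixed-base RNA. Approximately, then,

red = background + Cas13a contribution + Cas12b contribution.

Two colors establish two infections only if the last term is negligible. No-template wells activate neither enzyme and measure only background. Supplying abundant synthetic chlamydia target alone activates just Cas12b, giving

Cas12b contribution = red with chlamydia alone − red with no target.

Measure this first in your complete mixture, since findings on interference conflict. If the difference is within baseline noise, TccCas13a can stay. If it is larger, confirm that it persists without Cas13a.

Removing that term requires an RNA reporter that AapCas12b spares, namely poly(U). Detect gonorrhea with HheCas13a, which prefers it, and read chlamydia on poly(T) DNA. One-pot signal from HheCas13a is not assured, so establish it by screening primers and guides, then repeat the chlamydia-only check. TccCas13a is then suitable only for an internal control, provided chlamydia itself counts as evidence of a valid specimen.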